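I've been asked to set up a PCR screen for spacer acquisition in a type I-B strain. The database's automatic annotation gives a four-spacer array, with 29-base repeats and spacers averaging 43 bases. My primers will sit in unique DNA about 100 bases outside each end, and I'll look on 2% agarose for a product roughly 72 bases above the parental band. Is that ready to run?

I'm relying on a division that a program drew from a handful of copies. With so few, decayed ones can probably shrink the consensus, so that some repeat gets labelled as spacer throughout. In a target search, that would add false mismatches and could conceal the PAM.

It may well have happened here. But to mislead me, it needs a question that depends on where repeat stops and spacer starts. Acquisition adds one of each, so I only need their sum. Whether the split is 29 plus 43 or 36 plus 36, the step is 72. I'll order the primers and run the screen as planned.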